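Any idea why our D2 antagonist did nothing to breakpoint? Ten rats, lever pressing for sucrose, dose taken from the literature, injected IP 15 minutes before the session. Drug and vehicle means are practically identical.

My best bet is too little drug at the receptors during the session, through timing or dose. Fifteen minutes is reasonable for raclopride, but haloperidol is usually given 30 to 60 minutes ahead, pimozide needs about four hours, and sulpiride enters the brain poorly. Check that your source used the same route and a comparable task, and whether its dose meant salt or free base.

Next I'd suspect the solution. Several of these drugs dissolve poorly, and haloperidol can precipitate as you neutralise its acidic vehicle. Make it fresh, recheck the dilution and look for crystals.

The third possibility is an insensitive schedule. If vehicle rats are still pressing when the session times out, or quit after only a few rewards, breakpoint has little room to move. Get stable baselines and end sessions after a set pause, such as five minutes without a press.

Before rerunning, plot each rat's paired results, including total presses and response rate, since widely spaced ratios can hide an effect. Slower pressing with the same breakpoint points to the schedule, while no change anywhere points to exposure. If you have activity beams or video, compare movement per minute too, since spontaneous activity can fall while well-trained pressing and reward collection latency hold. A drop suggests the drug is active but exposure is marginal, so pilot a longer delay before raising the dose.

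Then, if needed, test vehicle, your dose and double it, counterbalanced and three days apart. Include haloperidol at 0.1 mg/kg IP, 45 minutes beforehand, as a positive control. If only that works, try a fresh batch or another antagonist.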